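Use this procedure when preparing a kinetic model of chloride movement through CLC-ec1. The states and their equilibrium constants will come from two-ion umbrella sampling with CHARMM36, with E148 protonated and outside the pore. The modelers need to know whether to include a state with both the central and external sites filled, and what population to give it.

The state in question is coordinated by the backbone of F357, whose side chain has two relevant rotamers. Holding χ1 near −160° gives a double-occupancy minimum. Holding it near −70°, or leaving it free in short windows, gives none. An ion-only map could therefore give the model the wrong list of states.

1. Build one restrained map per rotamer to expose the dependence. Use 500 ps windows, 0.5 Å spacing and a 20 kcal/mol/Å² ion bias, omitting the first 50 ps.
2. Mark both maps as conditional, because neither includes its rotamer's cost.
3. Profile χ1 at each occupancy from both starts (10° spacing, 20 kcal/mol/rad²), because loading changes that cost. This consistency test has not been benchmarked against others.
4. To obtain weights, first attempt a joint bias on χ1 and the ions. Once both starts agree, sum exp(−W/kT) over χ1, where W is the joint free energy.
5. Integrate that probability over each occupancy region, since population ratios give the equilibrium constants. Hand over these values, and treat double occupancy as an intermediate if its basin remains.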